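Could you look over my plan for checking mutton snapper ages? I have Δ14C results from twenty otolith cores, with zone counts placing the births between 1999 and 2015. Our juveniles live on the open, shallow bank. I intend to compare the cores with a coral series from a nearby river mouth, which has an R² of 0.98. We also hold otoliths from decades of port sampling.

The usual approach accepts ages when cores match the coral, but even a tightly fitting river-mouth coral can read above local fish. A match then means underestimated ages.

Mill the outer 0.2 mm from 25 to 30 dated port samples spanning several sites and three decades. Regress their Δ14C on formation midpoint, and compare slope and level with the coral. Divide coral minus otolith Δ14C by the annual decline to estimate the years a match would miss, roughly two for 5‰ at 2.3‰ annually. Judge your cores against the otolith line.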